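A frozen tube of virophage filtrate may be useless when thawed. These small viruses multiply alongside a giant virus in marine protists, and their free particles reportedly lose infectivity in the freezer, by a mechanism that remains unknown.

Heat can be equally unobtrusive. Pepsin digests of lactoferrin, a milk protein, are customarily stopped at 80°C, which can weaken their antibacterial action, possibly by unfolding active fragments. In each case, standard handling exceeds what one component tolerates, although the material is still there.

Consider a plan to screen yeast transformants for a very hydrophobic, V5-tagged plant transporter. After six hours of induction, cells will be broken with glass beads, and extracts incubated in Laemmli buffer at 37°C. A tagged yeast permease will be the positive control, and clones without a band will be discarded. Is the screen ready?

The incubation corresponds to the freezer and the heat stop, and the property at risk is detection on a blot. The permease vouches only for its own tolerance, so productive clones might be thrown away.

In malaria parasite extracts, even 37°C can abolish one very hydrophobic protein's band while sparing other transporters, probably through aggregation. Whether this happens in yeast extracts needs checking on the first blot. Treat each extract with DNase I, add an equal volume of room-temperature 2× Laemmli buffer, and divide it between room temperature and 37°C for 45 minutes. Compare equal loads with untagged controls, and reject no clone before examining a long exposure of its room-temperature lane.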